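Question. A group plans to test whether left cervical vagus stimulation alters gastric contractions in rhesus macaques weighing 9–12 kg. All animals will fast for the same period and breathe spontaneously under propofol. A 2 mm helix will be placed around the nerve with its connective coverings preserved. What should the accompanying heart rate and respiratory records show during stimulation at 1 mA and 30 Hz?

Model answer. Recent feeding is the obvious source of autonomic variation, but uniform fasting controls it.

Less obviously, the target is defined by its outer surface. Wherever two pathways can share that surface, a stimulus intended for one may recruit both, and if they oppose each other, even the direction of the result becomes uncertain.

Once the current reaches the animal's threshold, typically 0.8–1.2 mA and so sometimes above the planned 1 mA, a cuff on the vagus alone should lower respiratory rate by about half on average and heart rate by only a few percent. However, the macaque's sympathetic trunk commonly lies against the vagus and is sometimes merged with it. Preserving the coverings may enclose both, so some animals could show tachycardia instead, though this prediction rests on little evidence. Their gastric responses could not safely be attributed to the vagus.

The group should first trace the trunk across the exposure and dissect it clear, opening shared epineurium where needed without damaging fascicles. They should then step up from 0.2 mA in 30-second trains, with at least 30 seconds of rest on either side. A repeatable respiratory fall exceeding 20%, with little cardiac change, supports vagal engagement without proving purity. A faster heart calls for checking for trapped sympathetic tissue, reseating and retesting.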